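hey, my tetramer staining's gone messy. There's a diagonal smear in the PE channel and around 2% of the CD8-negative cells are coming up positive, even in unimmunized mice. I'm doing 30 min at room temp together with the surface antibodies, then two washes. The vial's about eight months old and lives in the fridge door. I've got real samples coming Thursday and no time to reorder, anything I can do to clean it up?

Your best bet is aggregated tetramer, which is common after months in a fridge door and often fixable with a hard spin. Dead cells and sticky B cells or myeloid cells are the next suspects, followed by too much reagent. I'd do the following:

1. Spin the vial at 14,000 to 16,000 g for 10 minutes at 4°C just before use, and pipette from the top. Store it in the dark at the back of the fridge, and don't freeze it.
2. Add a viability dye, gate singlets, and dump CD19, CD11b and F4/80 in a channel well away from PE. Leave CD11b out if you can't afford to lose activated CD8 cells, some of which express it.
3. Block with anti-CD16/32 for 10 minutes before staining.
4. Titrate your usual amount against a half, a quarter and an eighth, choosing the best separation.
5. Stain with tetramer alone for 30 minutes at room temperature, then add antibodies for 20 minutes on ice and wash three times. Some anti-CD8 clones distort binding, and 53-6.7 can increase nonspecific staining with Kb tetramers, so try KT15 if someone has it.

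Do a trial before Thursday on naive spleen, comparing unspun tetramer, spun tetramer and no tetramer. If spinning removes the smear, it was aggregates. If it persists without tetramer, look at dead cells, autofluorescence and compensation, particularly spillover from PE tandems. Include known positive cells if at all possible, because a degraded tetramer can look clean and no longer bind. You want naive CD8 cells below roughly 0.1%, with the positives still distinct.

If the specific signal is weak, pretreat cells with 50 nM dasatinib for 30 minutes at 37°C. If the vial is beyond saving, borrow some or run a five-hour peptide stimulation with brefeldin A and stain for IFN-gamma. Freeze spare cells on Thursday either way, so you can restain with a fresh lot.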